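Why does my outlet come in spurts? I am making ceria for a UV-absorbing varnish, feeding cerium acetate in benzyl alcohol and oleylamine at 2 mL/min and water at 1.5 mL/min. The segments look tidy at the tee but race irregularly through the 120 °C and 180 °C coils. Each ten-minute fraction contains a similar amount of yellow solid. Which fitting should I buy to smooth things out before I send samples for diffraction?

Spurts like these arise when water turns to steam in the hot coils while the high-boiling organic droplets remain liquid and go on making ceria. Keep it that way. The expanding vapour apparently sweeps those droplets forward, and that matters because this mixture plugs heated tubing when pumped by itself.

The tempting purchase is a back-pressure regulator, but stopping the boiling may also stop the sweeping. The mechanism is unproven and operation under pressure has not been characterized, so stay with your present flows and an open outlet. Fasten it in a vented container behind a shield in the hood, after about 3 m of cooling line.

Judge the process by its product. Wash each fraction with ethanol and cyclohexane, dry it and weigh it, watching for a decline that could signal deposits. Check line widths and micrographs against flask-made material. You should find uniform fluorite crystals, alike in shape but about twice as wide. If you need a transit time, inject a tracer, because pump settings no longer predict it.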